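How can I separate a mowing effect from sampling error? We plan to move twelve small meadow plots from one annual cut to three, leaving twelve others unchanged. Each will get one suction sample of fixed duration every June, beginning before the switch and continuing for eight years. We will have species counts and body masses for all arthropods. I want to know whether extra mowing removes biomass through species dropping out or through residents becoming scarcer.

Best answer. The awkward part is that you must estimate error with no repeat measurement under the same conditions. Borrowing the repeat from different conditions puts their effect into the error, so correcting for error also erases some effect.

For you, that would mean pooling a plot's before and after catches and reshuffling them with their totals preserved. Should mowing reduce every species by a third, the shuffles would reproduce that loss, and the treatment would look harmless. Unchanged plots help with regional trends, but they can't show how many species get missed in a thinned plot.

Make the baseline within each June sample. From its N individuals, choose k at random without replacement, with k drawn from a Poisson distribution of mean N/2. Call them A and the remainder B, and redraw if either is empty. Partition the halves against each other in both directions to get your zero-year values. Compare A with A and B with B across years, so that sample sizes are on the same footing. Finally, ask whether losses and changes in shared species move further from their zero-year values under three cuts than under one.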